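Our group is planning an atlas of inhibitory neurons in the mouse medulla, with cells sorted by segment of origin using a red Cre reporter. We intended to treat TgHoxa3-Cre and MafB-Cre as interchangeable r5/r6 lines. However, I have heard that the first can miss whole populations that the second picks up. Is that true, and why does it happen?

Yes, it is true. At E11.5, MafB-Cre recombines r6 completely and TgHoxa3-Cre does not. The Lbx1/Phox2b neurons beside the nucleus ambiguus escape TgHoxa3-Cre, and they persist when it drives an Lbx1 frameshift. With MafB-Cre, that mutation leaves no recognizable group.

The likeliest explanation is that those neurons are born in caudal r6, with MafB-Cre activity just past the boundary or at a later age as the less favored alternatives. What keeps the transgene from covering the whole segment is not known.

For your inhibitory neurons and red reporter, expect that a TgHoxa3-Cre-negative pool could contain r6 descendants, and check before sorting. Cross each line separately to that reporter, collect embryos when your cells are specified, and stain for Hoxb4 to locate the r6/r7 border. Then compare the labeled fraction of each cell type, animal by animal. Before filing any MafB-Cre-only type under caudal r6, exclude r7 recombination and late Cre expression.

Build the atlas on MafB-Cre, and classify cells as originating outside r5/r6 only once you have verified its full coverage.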